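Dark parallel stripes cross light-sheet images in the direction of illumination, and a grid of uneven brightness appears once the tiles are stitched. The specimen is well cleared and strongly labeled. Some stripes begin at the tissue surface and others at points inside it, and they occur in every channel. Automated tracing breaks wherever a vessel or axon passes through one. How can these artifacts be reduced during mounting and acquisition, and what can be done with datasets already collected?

The stripes are shadows from objects that absorb or refract light. Surface ones suggest bubbles, debris or glue, so clean the specimen, filter the medium and keep the mount out of the beam. Internal ones suggest blood, pigment or bubbles, which call for better perfusion, peroxide bleaching or degassing. Pivot scanning usually helps most, followed by dual-sided illumination or a second angle.

The grid comes from uneven illumination and vignetting. Widen the sheet, crop the field, overlap tiles by 15 to 20%, and record a flat-field in dye solution.

For existing data, correct copies of the raw tiles with BaSiC, destripe with a wavelet-Fourier filter such as pystripe, then blend in BigStitcher. Check that real fibers parallel to the stripes survive. Fully black shadows are unrecoverable, so use gap-bridging during tracing and proofread the joins.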